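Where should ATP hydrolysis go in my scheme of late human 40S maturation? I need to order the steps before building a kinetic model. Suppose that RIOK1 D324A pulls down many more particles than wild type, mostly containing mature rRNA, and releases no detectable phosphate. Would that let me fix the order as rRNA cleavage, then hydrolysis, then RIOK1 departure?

Leave hydrolysis unplaced until you have counted bound ADP. On matured subunits, D324A's density fits ADP and a phospho-aspartate. If, as seems likely, it splits ATP and keeps the products, your pull-down cannot tell you whether splitting preceded rRNA cleavage.

Run single-turnover time courses with alpha-labelled ATP on wild type, D324A and a binding-deficient control, with and without particles. Denature before counting ADP, since free phosphate alone misses retained products. Should D324A exceed the control, try buffer, ATP and non-hydrolysable AMP-PNP on stalled particles, scoring cleavage and departure separately before ordering the steps.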